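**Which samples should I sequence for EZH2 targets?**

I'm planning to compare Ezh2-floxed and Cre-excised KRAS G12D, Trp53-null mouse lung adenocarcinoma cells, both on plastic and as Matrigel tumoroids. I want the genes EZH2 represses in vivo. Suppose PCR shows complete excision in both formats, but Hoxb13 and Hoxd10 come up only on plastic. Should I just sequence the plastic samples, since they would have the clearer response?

Hox induction after Ezh2 deletion is a monolayer response in this model. Tumors keep Hox silent just as tumoroids do, so your quieter samples would be the more faithful ones. Switch your positive control to Foxp2, which increases in all three settings.

Sequence the tumoroids together with cells sorted straight from tumors of each genotype. Contrast excised with unexcised cells within each source, and follow up the few genes that both sources show as upregulated at log fold change above 0.5 and FDR below 0.05.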